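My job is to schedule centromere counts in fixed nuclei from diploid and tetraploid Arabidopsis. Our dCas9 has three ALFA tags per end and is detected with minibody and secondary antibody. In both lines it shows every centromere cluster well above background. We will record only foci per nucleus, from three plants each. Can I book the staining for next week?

Short epitope arrays read by antibodies can leave a lot of brightness unused, so should I allow time for recloning? Signal from this protein grows nearly in step with tag number from three to twelve. Six per end would roughly double mine, whereas short linkers would add nothing measurable and twelve per end would weaken labelling and raise background.

That shortfall could bias a count only by making foci disappear. Every cluster is already visible in both lines, and a spot twice as bright still counts as one. I'll book next week and stain all six samples with the protein we have.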